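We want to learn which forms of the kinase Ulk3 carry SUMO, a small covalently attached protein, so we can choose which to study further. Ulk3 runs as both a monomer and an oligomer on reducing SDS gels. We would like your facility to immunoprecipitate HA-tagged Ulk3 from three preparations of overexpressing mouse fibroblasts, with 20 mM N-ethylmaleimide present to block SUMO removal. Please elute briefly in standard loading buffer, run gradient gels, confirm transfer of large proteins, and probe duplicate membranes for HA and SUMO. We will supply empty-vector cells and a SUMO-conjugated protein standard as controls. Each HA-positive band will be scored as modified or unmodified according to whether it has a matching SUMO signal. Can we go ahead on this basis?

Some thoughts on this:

An oligomer that survives a reducing SDS gel has either resisted unfolding or is covalently linked, which makes me wonder whether the two forms can be probed on equal terms. Loss of SUMO during handling seems unlikely, since N-ethylmaleimide inactivates the cysteine proteases that remove it and the linkage survives loading buffer. Poor transfer of the oligomer is already being checked.

Reaching the membrane does not guarantee antibody access, though. If brief elution leaves a tightly packed assembly, SUMO could be buried while a flexible HA tag remains exposed. The oligomer would then be HA-positive and SUMO-negative despite being modified. The conjugated standard shows that the antibody recognizes accessible SUMO on another protein, so it cannot exclude this. Modification of only a few subunits would make a miss still easier.

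Could a matching signal mislead too? Empty-vector cells cover antibody chains and nonspecific binding to beads. They do not cover a SUMO-bearing partner that comes down only with Ulk3. If that partner stays inside the resistant assembly, both signals will coincide without Ulk3 itself being modified.

Then there is size. One SUMO adds roughly 15 to 20 kDa of apparent mass, so modified monomer would run above the main monomer band, possibly too faintly to register with HA. A negative main band therefore says little about whether monomers get modified, whereas modified and unmodified oligomers might run together.

I would go ahead with the immunoprecipitations, but not with that scoring rule. I cannot tell whether masking occurs here, but I am confident these controls would miss it. Treat a parallel portion of lysate with 8 M urea and SDS, dilute it before capture, and check whether the oligomer dissociates and shifted bands positive for both HA and SUMO appear. Also report negative bands as having no detectable SUMO, leaving any persistent oligomer unresolved, so that no form is dropped merely because its SUMO was out of reach.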